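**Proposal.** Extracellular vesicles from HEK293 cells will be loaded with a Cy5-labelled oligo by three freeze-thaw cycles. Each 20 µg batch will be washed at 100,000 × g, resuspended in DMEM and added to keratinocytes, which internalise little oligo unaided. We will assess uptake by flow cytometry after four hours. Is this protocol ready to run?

**Review.** I would revise it first. It judges the whole batch by the portion that survives a collection step. Material that fails to stay where it is collected goes uncounted, and its absence resembles inactivity. Migration assays suffer from this when cells cross a membrane and then drop off its underside, so that a count of attached cells understates crossing.

Your pellet is that underside. Any loaded vesicles that do not come back from it will never meet a keratinocyte, and you could wrongly conclude that they cannot deliver.

With only tens of micrograms, a single ultracentrifugation after loading can cost nearly the entire vesicle-associated signal, probably because few vesicles are recovered. Please omit it. Load with 1 nmol of oligo in 20 µL, and transfer the complete mixture to a final well volume of 250 µL. Controls should receive 4 µM free oligo, matching the input and not the estimated loaded amount. Wash the cells before cytometry and report the difference. If you later need a cleanup, first capture vesicles on aldehyde/sulfate latex beads before and after it, and verify that their fluorescence survives.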